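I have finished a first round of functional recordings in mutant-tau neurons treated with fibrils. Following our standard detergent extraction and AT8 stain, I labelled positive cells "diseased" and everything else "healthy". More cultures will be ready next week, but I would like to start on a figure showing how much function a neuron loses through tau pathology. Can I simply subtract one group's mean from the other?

A quick subtraction could understate the loss, because extraction can make neurons with early pathology look healthy. Results vary between laboratories, so test this next week.

Record unseeded mutant-tau cultures too, and compare your "healthy" cells against them. Also pilot AT8 without extraction. If seeded cultures stand out from unseeded ones, classify unextracted cells blind, separating above-baseline diffuse or punctate staining from both inclusions and negatives. If both stain heavily, as viral overexpression can cause, identify inclusions by MC1, pFTAA or extraction and leave out the early category.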